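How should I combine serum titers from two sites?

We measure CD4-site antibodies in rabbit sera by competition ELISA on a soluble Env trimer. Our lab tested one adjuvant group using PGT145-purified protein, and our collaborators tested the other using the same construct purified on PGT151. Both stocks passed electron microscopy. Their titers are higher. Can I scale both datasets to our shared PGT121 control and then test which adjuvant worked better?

Each titer arises from a serum meeting whichever trimers a column retained. Env is a mixture of glycoforms, and antibody columns can recover subsets that differ far from their own epitopes while looking equally native. Your adjuvant difference is therefore confounded with antigen preparation. Scaling cannot fix it, because PGT121 binding can shift as well.

The main remedy is to retest both groups together on one antigen lot. To choose that lot:

1. Purify portions of one harvest on PGT145, PGT151 and the less selective 2G12, with identical size exclusion.
2. Titrate Fabs to each major epitope cluster by SPR at equal trimer capture.
3. Compare stoichiometries, calculated as (maximum Fab response / captured trimer response) × (trimer mass / Fab mass), and take the preparation that best preserves CD4-site binding.

PGT145 material may bind less VRC01 and PGT121, but support for that direction is narrow, so check your construct. Then compare adjuvants using the new titers. Report the outcome as binding, since it need not predict neutralization.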